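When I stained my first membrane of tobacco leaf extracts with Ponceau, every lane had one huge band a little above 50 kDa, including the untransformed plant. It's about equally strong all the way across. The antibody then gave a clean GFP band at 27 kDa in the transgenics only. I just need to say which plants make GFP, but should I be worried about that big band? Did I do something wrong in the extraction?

You did nothing wrong. That band is the large subunit of Rubisco, the most abundant protein in leaves, and it belongs in every lane. Its even strength shows that your loading and transfer were consistent.

A clean 27 kDa band that is absent from the untransformed plant is just what free GFP should give, so you can score every plant with that band as making GFP. There's no need to repeat the extraction.

If you photographed the Ponceau, show the Rubisco strip under the GFP blot as your loading control, keeping the untransformed lane in both.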